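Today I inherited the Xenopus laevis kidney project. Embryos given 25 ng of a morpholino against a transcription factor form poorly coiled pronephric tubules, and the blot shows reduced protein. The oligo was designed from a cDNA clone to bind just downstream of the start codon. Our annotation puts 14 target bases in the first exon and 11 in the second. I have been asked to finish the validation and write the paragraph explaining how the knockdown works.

Ordinarily I would cite the blot and write "translation blocked", assuming both half-sites are too short to bind pre-mRNA. That assumption is unsafe, because roughly 12 consecutive matches can cause intron retention, which also lowers protein. The evidence is slim and sets no minimum length, so I need to see our RNA.

I'll confirm the split on genomic sequence, then prioritise RT-PCR across that intron at 25 ng. Retention would add one intron's length to the product, and a long intron will need its own primer. To exclude DNA and ordinary precursor, I need DNase-treated samples, a blank lane without reverse transcriptase, and enrichment over control-injected siblings. I'll sequence any extra band for early stops. Decay could keep it faint, so I'll judge knockdown by normal message relative to a reference transcript.

I also need paralogue splicing checks and a non-overlapping oligo that reproduces the tubule defect. Any target within an internal exon, start codon included, could provoke skipping, so that design would need primers in the adjacent exons. The paragraph can wait.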